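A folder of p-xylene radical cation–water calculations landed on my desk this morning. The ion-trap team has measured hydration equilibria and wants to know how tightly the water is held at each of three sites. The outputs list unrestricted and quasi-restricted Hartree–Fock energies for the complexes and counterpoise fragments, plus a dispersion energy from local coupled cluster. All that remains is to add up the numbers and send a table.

A quick sum using the quasi-restricted energies would give them needlessly inaccurate totals, perhaps by over half a kcal/mol. In this scheme, HFLD, only dispersion needs a restricted determinant. Unrestricted Hartree–Fock (UHF) is the better default for the rest, however badly it behaves in MP2.

I will therefore subtract the fragments' UHF energies from each complex's UHF energy and add the existing dispersion term. Then I will read ⟨S²⟩ for the complexes and cation. Only strong contamination, roughly 0.2 above 0.75, would make me consider restricted totals, checked against DLPNO-CCSD(T).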